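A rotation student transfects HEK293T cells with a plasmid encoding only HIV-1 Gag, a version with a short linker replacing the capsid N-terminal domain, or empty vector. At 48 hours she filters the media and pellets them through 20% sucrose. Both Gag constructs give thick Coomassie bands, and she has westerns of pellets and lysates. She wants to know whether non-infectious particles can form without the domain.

All her evidence concerns where the protein ends up, and none shows its shape.

**Question 1. What do her bands establish?**

They establish release of pelletable Gag, calculated from the westerns as 100 × (mutant pellet/lysate) / (full-length pellet/lysate). A mutant that fails to assemble can score well, possibly because aggregated Gag leaves on membrane fragments that pass the filter and sediment. How often this happens is unknown.

**Question 2. Which experiment would answer her question?**

She needs thin-section electron microscopy of all three cultures, fixed at 48 hours in independent transfections. She should search the plasma membrane, cytoplasm and extracellular space, expecting dense shells around 100 nm wide with full-length Gag. Similar buds and free particles from the mutant would show that the domain is dispensable here.

**Question 3. What if the mutant shows only broad, dense membrane patches?**

She should image its pellet for particles that the sections missed. If none appear, the domain is needed for recognizable particles under these conditions, although the replacement might simply cause misfolding.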